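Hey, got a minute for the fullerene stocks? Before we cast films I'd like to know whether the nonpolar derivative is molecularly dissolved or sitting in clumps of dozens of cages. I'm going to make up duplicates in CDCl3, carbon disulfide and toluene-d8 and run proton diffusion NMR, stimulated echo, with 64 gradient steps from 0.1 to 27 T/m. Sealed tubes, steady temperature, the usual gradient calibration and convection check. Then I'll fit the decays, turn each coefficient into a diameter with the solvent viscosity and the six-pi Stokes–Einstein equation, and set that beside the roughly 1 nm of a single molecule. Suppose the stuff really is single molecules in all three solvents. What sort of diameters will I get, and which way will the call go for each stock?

Sure. A 1 nm sphere at room temperature should diffuse at roughly 8 × 10⁻¹⁰ m²/s in chloroform or toluene and 1.2 × 10⁻⁹ m²/s in the less viscous carbon disulfide. Your gradients can easily cover that, and single molecules should give a single-exponential decay. Putting in each viscosity will remove most of the difference between solvents.

The six-pi factor is only approximate here, since it assumes a sphere much larger than the solvent molecules, with solvent sticking to its surface. For something as small as a fullerene, the right factor can fall toward four pi, in which case your diameters would come out as much as a third too low. But compare that with what you're looking for. Diameter grows roughly as the cube root of the number of cages, so a clump of a few dozen would be about 3 to 4 nm across or more, and six pi works better at that size. Even knocking a third off would leave it at 2 nm or above. The error can't make such a clump look like a monomer, and it pushes monomers further from looking like clumps.

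So expect roughly 0.7 to 1.2 nm, with small differences between solvents from solvation and friction, and close agreement between duplicates. You'll call all three stocks molecularly dissolved, and you can go ahead and cast the films.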